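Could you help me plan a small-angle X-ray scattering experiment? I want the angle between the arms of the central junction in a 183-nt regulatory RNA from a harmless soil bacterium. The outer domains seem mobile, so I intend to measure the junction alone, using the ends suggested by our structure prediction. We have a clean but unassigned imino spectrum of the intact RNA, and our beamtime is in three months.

Your angle will only be meaningful if the isolated junction pairs as it does in the parent. A wrongly paired RNA can scatter beautifully, and predicted ends give no assurance against that. Spend the first weeks finding the construct.

Rerun the intact RNA's 1D imino spectrum in conditions you can maintain for every sample. Try 50 mM NaCl with 20 mM MES at pH 6.0 and 298 K, where the slight acidity helps reveal noncanonical pairs.

Design primers that step inward from each end by 10, 20, 30 and 40 nt, and onward until they reach the junction. Allow for any residues added for transcription. Make the symmetric fragments first.

Ask two questions of each spectrum. Has anything appeared? Even one distinct new resonance is a warning. Has anything from the core disappeared? Losing flank resonances is acceptable, but tentatively treat any resonance that a smaller fragment preserves at its original shift as core.

The next two rounds matter most. Cross the primers to get lopsided fragments on the same 10-nt grid, and include sizes below your failures. Misfolding probably comes from orphaned helix strands, so the native pattern can return once these are gone.

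Then look for adjacent constructs on either side of a change, typically surplus peaks in the larger and absent peaks in the smaller. Even if both are unusable, build up from the smaller one residue at a time, leaving the other end alone. One terminal residue can affect structure dozens of positions away. Afterwards, see whether the other end can move inward.

Take forward the smallest candidate with the whole core pattern and nothing foreign. Compare its imino NOESY with the parent's, and run a functional assay if you have one. After that, models that fit the observed noncanonical pairs can guide assignment and scattering analysis.

Experience with this approach is limited and does not cover magnesium, so compare both RNAs again in your beamline buffer. Even matching spectra leave tertiary differences possible, so report the angle as the fragment's. If the RNA behaves as one domain, no smaller core may exist.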